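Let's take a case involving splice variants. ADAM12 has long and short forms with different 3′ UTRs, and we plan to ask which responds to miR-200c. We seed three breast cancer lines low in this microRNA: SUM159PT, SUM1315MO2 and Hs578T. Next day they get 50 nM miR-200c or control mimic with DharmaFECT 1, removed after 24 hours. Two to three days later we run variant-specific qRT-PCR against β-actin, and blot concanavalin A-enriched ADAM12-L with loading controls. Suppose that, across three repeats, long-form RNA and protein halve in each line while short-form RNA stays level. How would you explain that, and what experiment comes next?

Delivery is worth sizing up first, since too little mimic could make a real target look unresponsive. Roughly, 50 nM in 2 ml over 200,000 cells supplies 300 million copies per cell, whereas repression needs only thousands loaded into Argonaute. Even with inefficient uptake and perhaps tenfold dilution through growth, that leaves ample margin, and loaded mimic persists for days. More decisively, the long form halves in every line, so active mimic arrived. The short form shares those cultures, so poor delivery cannot readily explain its being spared. Three to four days should also allow substantial RNA and protein turnover.

That interval does allow indirect effects, because miR-200c represses ZEB1 and ZEB2 and shifts cell state. However, both variants share a promoter, so reduced transcription should lower both. An indirect change in splicing or long-form stability remains possible, but is less economical than direct targeting. A β-actin shift would likewise move both RNAs, and altered concanavalin A capture would not explain the RNA loss.

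I would explain the result as miR-200c binding the long form's distinct 3′ UTR and destabilising that transcript, with protein falling accordingly, while the short form lacks an effective site. Next, clone each 3′ UTR behind luciferase, along with a long version mutated at candidate seed matches (CAGUAUU). Compare miR-200c and control mimic at 24 to 48 hours, including a lower dose around 5 to 10 nM. I expect repression of only the intact long reporter, and its loss on seed mutation would establish direct targeting.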